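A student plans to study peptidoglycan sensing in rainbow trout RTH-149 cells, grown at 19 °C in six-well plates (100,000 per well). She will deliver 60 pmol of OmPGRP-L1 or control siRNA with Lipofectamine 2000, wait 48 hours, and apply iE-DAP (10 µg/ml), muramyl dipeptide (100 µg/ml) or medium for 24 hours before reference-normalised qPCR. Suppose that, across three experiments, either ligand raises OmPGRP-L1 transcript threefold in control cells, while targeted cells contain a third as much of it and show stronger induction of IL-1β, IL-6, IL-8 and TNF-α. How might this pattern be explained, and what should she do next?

I picture a trout cell taking up lipid and RNA at 19 °C, then spending two days losing OmPGRP-L1 message and, more slowly, the protein. Is it still knocked down when the ligand arrives and when it is harvested? At 72 hours it has a third of the control transcript level, so silencing has lasted. Against a threefold induction, that leaves a stimulated cell with about the resting amount, but it still lacks the rise its control counterpart gets. Lingering protein would tend to shrink the cytokine difference, so it would not explain it.

I also wonder whether the cell treats transfection as an alarm. Duplex RNA can provoke innate signalling, and lipid might help the ligands reach the cytosol. But control cells receive the same lipid and RNA dose, roughly 30 nM if the well holds 2 ml, which is ordinary. To account for the result, the targeting sequence would need its own stimulatory or off-target effect. That is possible with one siRNA, although nothing here points to it, and the medium-only wells will show whether the cytokines were already raised.

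Over the final day, the cell presumably senses iE-DAP through NOD1 and muramyl dipeptide through NOD2, switching on cytokines along with OmPGRP-L1. When it cannot build up OmPGRP-L1, it ends the day with more cytokine message, reflecting either a higher peak or a slower shutdown.

My likeliest reading is therefore that OmPGRP-L1 is an inducible negative feedback regulator of NOD-driven inflammation, though these data do not show how it acts. She should next confirm the effect with a second, non-overlapping siRNA or an siRNA-resistant rescue, check the protein if possible, and test whether overexpression dampens the response. A time course with an NF-κB readout, combined with NOD1, NOD2 or RIP2 knockdown, would then test when and in which pathway the brake operates.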